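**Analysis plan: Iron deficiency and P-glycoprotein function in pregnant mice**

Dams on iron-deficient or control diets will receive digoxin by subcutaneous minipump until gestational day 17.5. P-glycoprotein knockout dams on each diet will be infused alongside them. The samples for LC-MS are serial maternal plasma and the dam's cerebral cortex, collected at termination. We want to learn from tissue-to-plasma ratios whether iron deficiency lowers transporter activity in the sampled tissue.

A hasty verdict would reject digoxin because these mice are pregnant. Digoxin does understate P-gp changes across the mouse placenta, where it appears to pass through gap junctions between two syncytial layers and avoid the transporter. Our tissue, however, is maternal cortex. There, P-gp faces the blood on a single endothelial layer, with no such route around it. Losing P-gp raises brain digoxin by tens of times, so we will keep digoxin and use the usual analysis.

1. We will confirm a plateau from serial plasma and check that the infusion is long enough for brain to equilibrate, since earlier ratios also reflect uptake rate.
2. We will verify that wild-type cortex concentrations exceed the quantification limit, and subtract drug contained in residual blood.
3. We will divide each dam's cortex concentration by her terminal plasma concentration.
4. We will measure binding by equilibrium dialysis in each group, then multiply each ratio by the brain unbound fraction divided by the plasma unbound fraction.
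5. We will compare log ratios between diets, treating the dam as the experimental unit, and report the fold change, F, with its 95% confidence interval.
6. We will calculate R as the knockout ratio divided by the wild-type ratio on the control diet. Since F = R/[1 + a(R − 1)], the fraction of activity remaining is a = (R/F − 1)/(R − 1). With a large R, halving activity should nearly double the ratio.
7. We will examine the diet effect in knockouts. A similar fold rise there would suggest another cause, such as a leakier barrier.

A rise confined to wild-type dams will be read as reduced P-gp function at the maternal blood-brain barrier.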